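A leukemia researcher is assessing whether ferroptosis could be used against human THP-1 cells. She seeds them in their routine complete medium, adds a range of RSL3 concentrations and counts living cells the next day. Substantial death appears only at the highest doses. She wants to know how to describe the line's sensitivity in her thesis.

**1. Which ingredient should she look for?**

She should look for β-mercaptoethanol, a common THP-1 supplement that can make sensitive cells appear resistant.

**2. Doesn't inhibiting GPX4 directly make a cysteine-supplying additive irrelevant?**

No. Thiols can also protect against inducers acting downstream. Reports conflict, however, so she must test her own line.

**3. How should she test it?**

She should wash one culture, split it equally, and repeat the titration with and without β-mercaptoethanol in both medium and dilutions. Provided vehicle-treated cells remain healthy, she should report the EC50 without it, alongside any shift it causes.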